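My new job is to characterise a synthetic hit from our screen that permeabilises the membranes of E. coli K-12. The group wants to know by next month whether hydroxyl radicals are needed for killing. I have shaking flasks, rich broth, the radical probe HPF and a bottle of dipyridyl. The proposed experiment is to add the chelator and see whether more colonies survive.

The detail that matters is that this hit acts on membranes. So does SM10, and in an aerobically grown E. coli strain, dipyridyl cuts survival of SM10 treatment by a further factor of roughly 10 to 50. HPF and DNA break signals rise too. Dipyridyl alone lowers no counts, so that control would give me false comfort.

Other compounds in other labs do show protection, which means I have to test ours. I need solvent and hit at 0, 250 and 500 µM dipyridyl, with counts, HPF and dye-free controls from three separate cultures. More killing, or no drop in fluorescence, disqualifies the chelator as my radical test. Rescue with a lower signal means radicals may contribute. Unchanged survival argues against a requirement only if the signal reaches baseline.

Whichever I see, I also need an oxygen comparison without chelator. I will use anaerobic starters, sealed vials of argon-purged broth and an obligate aerobe control. If the aerobe cannot grow, little fluorescence remains and the hit still kills, I will report that killing does not require reactive oxygen.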